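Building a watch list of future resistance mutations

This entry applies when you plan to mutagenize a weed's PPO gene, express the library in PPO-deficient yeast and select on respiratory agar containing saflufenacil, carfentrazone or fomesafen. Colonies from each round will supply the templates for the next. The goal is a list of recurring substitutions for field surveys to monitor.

1. Test the parent before the library. Wherever it grows, picking colonies carries sensitive clones into later rounds.
2. Compare pH 3 and pH 6 for every compound. With kochia PPO1, saflufenacil is stronger at 3 and carfentrazone at 6, so be prepared for a split with other enzymes. If acidity works by helping uncharged saflufenacil into cells, other weak acids could benefit too.
3. Mix in 0, 5, 20, 100 and 500 µM at constant DMSO. The range must reach far above enzyme IC50s to cover the working kochia doses, 500 µM saflufenacil and 100 µM carfentrazone.
4. Spot the parent, a known resistant variant and empty vector. Only the first two should grow untreated, which shows that growth needs PPO.
5. Reroute compounds that never stop the parent to enzyme or plant assays. Surface-applied fomesafen fails at both pH values in kochia PPO1 yeast, yet it controls plants.
6. For the rest, select at the pH and lowest dose that stop the parent and spare the resistant control. Admit substitutions to the watch list only from those plates.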